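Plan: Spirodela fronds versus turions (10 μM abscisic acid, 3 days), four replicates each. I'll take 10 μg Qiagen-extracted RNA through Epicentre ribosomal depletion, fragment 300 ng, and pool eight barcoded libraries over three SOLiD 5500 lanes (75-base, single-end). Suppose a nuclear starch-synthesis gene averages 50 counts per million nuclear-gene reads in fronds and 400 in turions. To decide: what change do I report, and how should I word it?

The arithmetic gives 400 divided by 50, or eightfold. What that means depends on whether methods developed largely on animal cells and ordinary growing tissues carry over to duckweed entering dormancy.

Ribosomal depletion relies on probes matching the ribosomal RNA present. Green fronds contain abundant plastid ribosomal and messenger RNA, and turions may contain a different proportion, so leftover organellar reads could distort counts per million total reads. Here, however, the denominator is nuclear-gene reads. Provided that ribosomal loci are excluded, poor depletion costs depth but leaves the ratio essentially intact. Similarly, turion starch may reduce extraction yield, but it is unlikely to enrich one messenger severalfold over the others.

Library scaling also relies on the two transcript populations being broadly comparable. Turions may reduce abundant nuclear photosynthesis transcripts, raising every other gene's share. If transcripts making up an illustrative 30% of frond reads vanished entirely, the inflation would be about 1.4-fold, leaving a rise of about 5.6-fold. Explaining the whole result would require losing nearly 88% of the pool, which is implausible after three days. Median-ratio or TMM normalisation of the same counts will show any such adjustment. Total messenger RNA per cell may also differ, and fixed RNA inputs discard that information, but this limits only a per-cell claim.

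The change to report is an eightfold increase in relative transcript abundance, a log2 fold change of 3. Suitable wording is: "The transcript was eightfold more abundant, relative to nuclear-gene reads, in developing turions after three days in 10 μM abscisic acid than in fronds (400 versus 50 counts per million; four replicates each)." The confidence interval and adjusted P value should accompany it, without implying eight times as many copies per cell or eight times the starch synthesis.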